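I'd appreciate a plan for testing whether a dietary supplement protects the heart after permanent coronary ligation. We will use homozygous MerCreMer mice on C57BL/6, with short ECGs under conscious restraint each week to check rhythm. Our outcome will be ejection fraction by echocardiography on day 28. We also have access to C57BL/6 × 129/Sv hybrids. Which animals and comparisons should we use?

A quick verdict in favor of hybrids would cost you animals to solve a problem your study doesn't have. Background matters when the goal is to see heart rate variability fall after infarction in restrained MerCreMer mice. That fall is large in hybrids and slight or absent in C57BL/6, although labs differ, so anyone measuring it should first compare their own infarcted and sham mice.

Your outcome is ejection fraction, which infarction does reduce in C57BL/6. The ECGs serve only to check rhythm, and switching would mean losing about half of the infarcted hybrids.

Randomize mice to ligation or sham surgery, and to supplement or control diet, balancing the sexes. Size the groups from the smallest ejection fraction benefit that would matter and your usual measurement spread, allowing for surgical losses. On day 28, image every animal under the same conditions and have the images read blind. Estimate the difference between diets in infarcted mice, and use the surgery-by-diet interaction to see whether it exceeds any difference in shams. Go ahead with your C57BL/6 colony.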